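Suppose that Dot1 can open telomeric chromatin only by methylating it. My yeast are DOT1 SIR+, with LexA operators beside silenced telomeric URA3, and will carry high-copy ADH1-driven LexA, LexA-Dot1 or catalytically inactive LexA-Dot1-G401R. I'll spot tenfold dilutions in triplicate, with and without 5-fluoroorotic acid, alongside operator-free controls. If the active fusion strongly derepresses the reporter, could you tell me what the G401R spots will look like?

Let's start with what the plates report. Silenced URA3 lets cells grow on 5-fluoroorotic acid (FOA), while derepressed URA3 kills them. If opening requires methylation, tethered G401R can only open the reporter by getting some active enzyme to do the work.

We do have active Dot1 in these cells, so could the fusion pair with it and bring it to the operators? That would take an association stable enough to raise local methylation well above normal. Yeast Dot1 works as a monomer, and LexA dimerization only joins one inactive fusion to another, so we have no good route to that recruitment.

Could abundant G401R instead compete with native Dot1, lowering H3K79 methylation across the genome so that Sir proteins drift away from telomeres? It would have to exclude the native enzyme from much of the chromatin, and nucleosomes are plentiful and the mark is long-lived. A large effect is unlikely, and we would see it in the operator-free strain too. That strain also tells us how much of the active fusion's effect comes from overexpression, since excess active Dot1 can weaken silencing without tethering.

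So, under your assumption, we expect G401R to look like LexA alone, with or without operators. It should grow well on FOA, out to about the same dilution as LexA, while the active fusion loses growth across several dilutions. Without FOA, on medium containing uracil and selecting for the plasmid, all three should grow similarly.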